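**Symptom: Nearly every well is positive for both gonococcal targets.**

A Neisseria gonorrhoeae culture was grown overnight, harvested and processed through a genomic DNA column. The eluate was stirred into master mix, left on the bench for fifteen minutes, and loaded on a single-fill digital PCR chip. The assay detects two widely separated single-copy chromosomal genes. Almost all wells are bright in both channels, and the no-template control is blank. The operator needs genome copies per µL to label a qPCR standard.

**Likely cause:** There is too much template. Digital PCR estimates concentration from negative wells, and too few remain.

**Does the time in master mix matter?** It does when the aim is to count intact gonococci. PCR reagents can break them open before partitioning and disperse their DNA, so such samples go into the wells in medium first, followed by reagents and oil. This sample, however, came off a DNA column. It has no cells left to protect, and the quantity wanted is genome copies. Ordinary premixing on the present chip is correct.

**Remedy:**

1. Make tenfold serial dilutions of the eluate in low-EDTA TE buffer, using low-binding tubes. If a fluorometer reading is available, use it to choose the range. One nanogram is roughly 400,000 gonococcal genomes.
2. Combine each dilution with primers, probes and master mix at a final 1x. Mix thoroughly and record the volumes.
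3. Load in one pass, seal, and cycle as usual, including a fresh no-template control.
4. Select dilutions with plenty of both positive and negative wells, ideally around 0.2 to 2 copies per well.
5. For each gene, calculate mean copies per well as −ln(q), where q is the fraction of valid wells negative for that gene.
6. Divide by the volume of one well in µL. Multiply by the total dilution, including the dilution into the reaction, to obtain copies per µL of eluate.

**Confirming the fix:** The two genes should give similar concentrations, and usable dilutions should agree after correction. If so, report the mean. If one gene reads consistently low, inspect its threshold and amplification, bearing in mind that growing cultures carry extra copies of genes near the replication origin.

Expect many single-positive wells after dilution. Column purification shears chromosomes and separates distant genes, which does not harm this measurement.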